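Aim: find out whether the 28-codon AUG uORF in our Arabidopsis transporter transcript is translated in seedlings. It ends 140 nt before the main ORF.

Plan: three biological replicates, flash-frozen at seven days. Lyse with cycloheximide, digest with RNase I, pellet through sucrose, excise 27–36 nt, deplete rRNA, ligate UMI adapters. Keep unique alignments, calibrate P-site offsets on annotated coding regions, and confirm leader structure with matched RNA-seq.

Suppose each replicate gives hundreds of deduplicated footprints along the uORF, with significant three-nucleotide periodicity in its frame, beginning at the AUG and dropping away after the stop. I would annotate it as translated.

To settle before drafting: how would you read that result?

Ribosome profiling is easiest to interpret on long coding regions, where many codons contribute to the frame signal, so I want to know whether this short leader ORF offers enough of the same evidence. Twenty-eight codons span 84 nucleotides, roughly three footprint lengths. That leaves room for elongating ribosomes between the start and stop peaks, and hundreds of deduplicated reads along it should be enough to establish a frame. Offsets calibrated on annotated coding regions should transfer, because the same 80S ribosomes are involved.

My first concern is cycloheximide, which can inflate ribosome density in leaders and near start codons. That mainly happens when living cells keep initiating while elongation is blocked. These seedlings are frozen first and meet the drug during lysis. Some local distortion remains possible, but it is unlikely to create phased footprints throughout an untranslated ORF.

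Next I consider fragments protected by RNA structure, binding proteins or scanning subunits, some of which could pass through the sucrose and size selection. None would be expected to produce three-nucleotide steps that begin at the AUG and fall away after the matching stop. Nuclease or ligation preferences can create reproducible peaks, but explain those boundaries and that frame equally poorly. The 27–36 nt cut may lose some shorter footprints (results on how common these are vary from lab to lab), yet it includes the main plant population at roughly 28 nucleotides.

Could the reads belong to something else? The main ORF is 140 nucleotides away, too far for its initiating ribosomes to overlap. Unique alignments limit confusion with related transporter genes, and matched RNA-seq checks for splicing that might join this region to the main coding sequence.

I'm confident that these risks are small given the pattern you describe. I would go ahead as planned and annotate the uORF as translated in seven-day seedlings.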